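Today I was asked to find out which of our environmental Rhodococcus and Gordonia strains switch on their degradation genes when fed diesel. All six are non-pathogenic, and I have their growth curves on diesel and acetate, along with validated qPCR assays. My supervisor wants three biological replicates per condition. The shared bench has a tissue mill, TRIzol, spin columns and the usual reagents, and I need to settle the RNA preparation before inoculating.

Most people would start by shaking such tough cells with steel beads, then shake harder when that disappointed. I'd expect to lose most samples that way, as the RNA either fails to appear or arrives degraded, probably from shearing.

The waxy wall is no reason to give up on lysozyme. It just takes 40 mg/mL and a full hour at 37 °C. Perhaps extracellular polymers soak up smaller doses, although that idea is untested. I'll put 100 µL on roughly 10 mg of well-drained cells, skip SDS, and go straight from the digest into silica column lysis buffer. Finishing on the column should give intact RNA almost every time, whereas finishing with TRIzol would throw that advantage away. Afterwards I need DNase, controls without reverse transcriptase, and a gel.

The recipe has little independent confirmation, so I'll estimate my success rate, p, on both substrates. With independent failures, four flasks give at least three usable extracts with probability p⁴ + 4p³(1 − p). That is about 95% when p is 0.9. Nearer 0.8, I'll grow five.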